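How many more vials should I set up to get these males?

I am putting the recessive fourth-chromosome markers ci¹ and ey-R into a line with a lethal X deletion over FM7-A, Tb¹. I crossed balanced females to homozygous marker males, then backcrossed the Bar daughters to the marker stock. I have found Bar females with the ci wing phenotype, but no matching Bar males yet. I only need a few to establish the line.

More vials will not solve this. FM7-A is a translocation between the X and the fourth. Bar and Tubby mark one piece, Ts(1), while the essential X tip and rDNA ride on an unmarked fourth, Ts(4). A son showing your markers has two marker fourths and normally no Ts(4), so with Ts(1) as his only X he dies. His sisters survive because their other X supplies a tip.

Your backcross is actually the diagnostic test. An intact balancer would give the markers in about half the Bar sons, whereas the translocation gives marked Bar daughters and essentially no such sons.

Go back to the original deletion stock and rebalance it over fluorescent FM7c. Then introduce ci¹ ey-R and select homozygotes of both sexes. That selection also eliminates Ts(4), which can otherwise linger unseen after outcrossing. Do not count on Mendelian proportions while either piece is segregating.

If you must keep Tubby, supply the X tip with the free duplication Dp(1;f)1187, which rescues the missing males.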